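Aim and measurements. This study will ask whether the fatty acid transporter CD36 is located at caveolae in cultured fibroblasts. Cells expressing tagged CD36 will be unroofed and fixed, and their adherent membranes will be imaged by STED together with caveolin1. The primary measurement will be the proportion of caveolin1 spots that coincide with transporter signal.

Analysis. Partial overlap will not establish localization, since in this preparation a protein that barely accumulates at caveolae can score like a true resident. We will add a clathrin channel and individually score several hundred caveolae across several cells, initially requiring 150 nm of edge clearance from clathrin. Caveola-free patches of matching size and clearance will estimate chance. Absent a clear excess, we will report no detectable association away from clathrin and leave nearby overlap unresolved. With an excess, we will designate CD36 caveolar only once endogenous staining and correlated platinum replica electron microscopy agree.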